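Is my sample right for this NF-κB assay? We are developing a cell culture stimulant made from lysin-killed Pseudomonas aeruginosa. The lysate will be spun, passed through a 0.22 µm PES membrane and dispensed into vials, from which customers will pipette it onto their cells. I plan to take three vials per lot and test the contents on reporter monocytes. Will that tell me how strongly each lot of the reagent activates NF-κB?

A reporter signal comes from whatever stimulants reach the well, so it reflects both what the dead bacteria released and what survived processing. That causes trouble when someone tests a filtrate and draws conclusions about the original material. Supernatant from P. aeruginosa killed with the lysin GRC-ML07, for example, activates NF-κB in reporter monocytes but gives only a baseline signal after 0.22 µm filtration. Anyone asking about that supernatant needs to test it unfiltered, with sterility confirmed by plating.

Your customers, however, will use the filtered liquid. Anything your membrane holds back is absent from their experiments too, so the vial contains exactly what you should measure. Testing the lysate upstream could credit the reagent with activity that never reaches a user.

Run a dilution series from each vial so that you have readings below saturation. Include buffer and lysin-only controls, check that the monocytes remain viable, and keep your normal sterility testing. Then go ahead and report each lot's activity from the finished vials.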